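Dear Tomas,

Peptide clumps formed in excess lanthanide salt can seem, by X-ray scattering, to bind far more metal than they really do. They probably hold accumulated salt as well, which subtracting a matched salt solution leaves in the answer.

Similarly, digested food can carry acids into a culture of stool bacteria, surviving dialysis for reasons unknown. A water control lacks them, so the microbes get credit for making them. Both totals include a contribution that the blank never contained.

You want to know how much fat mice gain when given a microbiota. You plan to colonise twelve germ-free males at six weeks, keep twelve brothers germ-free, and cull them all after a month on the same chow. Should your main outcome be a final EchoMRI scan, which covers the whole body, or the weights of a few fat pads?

Covering the whole body means including things that aren't your target, and any that mimic it will raise the reading. Here the stowaway, like the salt or the food's acid, is the content of the roughly 3 g germ-free caecum. Routine calibration, like those blanks, takes no account of it. Your germ-free mice will tend to look too fat, so you would underestimate the gain from colonisation.

Choose the pads. EchoMRI counts a changeable share of that caecum as fat, so unlike the starting acid, it can't simply be measured and subtracted. Correcting body weight doesn't touch the error, and scanning again without the caecum introduces another, raising fat readings in conventional mice. Ask a colleague to remove each caecum before you see the carcass. Then, blind to group, dissect the interscapular brown, inguinal and visceral depots to fixed landmarks, and compare each in grams.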